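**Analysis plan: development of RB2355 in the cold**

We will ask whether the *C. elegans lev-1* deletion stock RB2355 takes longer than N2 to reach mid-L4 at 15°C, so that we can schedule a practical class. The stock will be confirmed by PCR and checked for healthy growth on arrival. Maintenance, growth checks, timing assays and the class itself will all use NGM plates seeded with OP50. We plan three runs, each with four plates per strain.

**Stock validation.** Extra validation is needed when a line is checked on one food and assayed on another, since a nearly silent background mutation can then become severe. RB2355 itself is badly delayed on HT115, without RNAi, because of a mutation in the copper importer *chca-1* rather than its *lev-1* deletion. Work on that food calls for comparison with wild type and an independent allele on pure lawns, as even 1% OP50 lessens the delay.

Here every stage uses OP50, so the growth check already takes place on the assay food. Ordinary background controls are sufficient, and no second diet or copper supplement is needed.

**Procedure.**

1. Confirm the deletion, record the stock's outcrossing history, and use recently thawed N2 as the reference.
2. Keep both strains well fed for at least three generations.
3. Let adults lay for two hours, then remove them, leaving about 30 eggs per plate. Take the middle of that window as time zero.
4. Code the plates and intermingle them on one shelf at 15°C, with a temperature logger.
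5. From late L3, score vulval morphology at regular intervals. Record when animals reach mid-L4, and list dead, missing and arrested animals separately.

**Analysis.**

1. Exclude contaminated or starved plates before decoding.
2. Calculate the median time to mid-L4 for each plate, and average those medians by strain within each run.
3. Subtract the N2 value from the RB2355 value for each run.
4. Report all three differences, their mean and a 95% confidence interval, treating the run as the replicate.

**Decision.** The estimate describes the stock under the conditions the class will use, which is what the timetable requires. If both strains reach mid-L4 within one class session, we will set them up together. Otherwise, we will start the slower strain earlier by the measured difference.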